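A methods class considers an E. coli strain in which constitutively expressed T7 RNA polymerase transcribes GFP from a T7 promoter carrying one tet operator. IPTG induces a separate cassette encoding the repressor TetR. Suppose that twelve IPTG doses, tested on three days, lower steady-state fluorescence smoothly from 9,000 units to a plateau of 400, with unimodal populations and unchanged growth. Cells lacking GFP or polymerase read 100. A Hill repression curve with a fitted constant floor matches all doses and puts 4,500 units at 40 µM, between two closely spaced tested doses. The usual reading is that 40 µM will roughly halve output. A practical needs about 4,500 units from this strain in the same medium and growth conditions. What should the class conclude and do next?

I need a dose that gives 4,500 units, and the curve offers one inside the measured range. What could make that reading misleading?

My first thought is that IPTG might do more than induce TetR. In many T7 strains it also induces the polymerase, which would push output in the opposite direction. Here the polymerase is constitutive, and the response falls smoothly. Any remaining side effect of IPTG is already included in measurements made at the relevant doses. Making TetR or GFP could also burden the cells and alter dilution of the fluorescent protein, but growth is unchanged.

The floor is more interesting. At 400 units it sits 300 above cells lacking GFP or polymerase, so there is real residual expression that depends on T7 polymerase. Perhaps the polymerase sometimes starts while the single operator is vacant, or perhaps TetR production saturates. I can't tell which, and it would matter if I needed a tight off state. My target is more than ten times the floor, however, and the fit already includes it.

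Could I be confusing different meanings of half? Half the raw signal is 4,500. Half the signal above background corresponds to a reading of 4,550, and the midpoint of the repressible range is 4,700. These are close, and in any case 40 µM is stated to be the dose for 4,500 itself.

An average could also conceal a mixture of bright and dark cells, particularly if inducer uptake feeds back on itself, but the populations are unimodal. Stable GFP would lag behind a change in repression, but these are steady-state values and the practical uses the same growth conditions. Finally, the Hill equation might be the wrong mechanism. With closely spaced doses on either side and three days of data, almost any sensible smooth curve would give the same answer.

None of these doubts survives, so I am very confident in the usual reading. The class should conclude that 40 µM IPTG roughly halves output and use that dose for the practical.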